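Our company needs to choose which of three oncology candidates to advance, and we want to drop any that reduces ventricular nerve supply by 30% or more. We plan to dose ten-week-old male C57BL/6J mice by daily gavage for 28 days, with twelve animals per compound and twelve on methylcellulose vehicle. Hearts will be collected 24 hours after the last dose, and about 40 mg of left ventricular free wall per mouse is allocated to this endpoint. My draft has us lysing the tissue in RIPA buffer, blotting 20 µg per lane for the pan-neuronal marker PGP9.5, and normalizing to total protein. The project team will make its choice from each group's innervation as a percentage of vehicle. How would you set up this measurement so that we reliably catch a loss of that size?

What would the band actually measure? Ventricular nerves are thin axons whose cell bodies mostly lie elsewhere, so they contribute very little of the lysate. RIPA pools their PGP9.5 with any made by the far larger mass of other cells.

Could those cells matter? They could, even in vehicle animals, because a little protein in every myocyte adds up. Anatomy cannot give the proportion, which has been estimated only from limited experimental data: most PGP9.5 in normal mouse myocardium can come from cardiomyocytes. Losing 30% of the nerves may thus dim the band by less than a tenth, and injury can raise myocyte expression enough to hide even that. Diffuse myocyte staining above background in an untreated section would be a quick sign of this here.

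What would I measure instead? I would fix the allocated tissue as matched, mid-ventricular blocks and label sections for PGP9.5, with troponin T to exclude muscle. The endpoint would be fiber area per myocardial area, scored blind and averaged for each heart. My two precautions are a tyrosine hydroxylase co-stain to corroborate the fibers and a measurement of myocyte size, which alters their apparent density.

How should the team decide? A true 30% loss would pass a simple cutoff about half the time, so I would require the one-sided 95% lower confidence bound to exceed 70% of vehicle. I am fairly confident that this would exclude a damaging candidate.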